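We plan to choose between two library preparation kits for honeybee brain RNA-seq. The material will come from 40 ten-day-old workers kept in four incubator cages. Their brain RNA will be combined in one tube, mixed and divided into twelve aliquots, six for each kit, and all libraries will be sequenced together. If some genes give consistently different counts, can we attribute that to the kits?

Start with what enters each library. Caged workers of equal age are nurse-like or forager-like by day 8, even when kept dark, and roughly ten times as many brain genes vary between those states as between microbiota treatments.

Let w be the fraction of RNA contributed by forager-like bees, and let a transcript's abundance be f in their RNA and n in the rest. The input abundance is:

x = wf + (1 − w)n.

If a kit recovers that transcript with relative efficiency k, its expected normalized count is proportional to kx. The ratio between kits A and B is then:

R = (k_A / k_B)(x_A / x_B).

When two groups contain different bees, w can differ, and the second factor could exaggerate or offset the first. That is when it makes sense to check cuticular hydrocarbons against hive nurses and foragers.

Here every aliquot comes from one tube. Whatever w is, x_A equals x_B, leaving R = k_A / k_B. Bee state cannot explain a difference. Prepare the twelve libraries as planned, and judge the kits against the variation among their replicates.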